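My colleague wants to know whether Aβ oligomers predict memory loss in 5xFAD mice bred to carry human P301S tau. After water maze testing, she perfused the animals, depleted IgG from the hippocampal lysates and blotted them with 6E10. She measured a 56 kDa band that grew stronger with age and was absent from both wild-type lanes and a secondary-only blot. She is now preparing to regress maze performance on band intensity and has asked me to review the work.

The regression should wait for one more genotype: littermates with the tau transgene and no human APP. Such tissue can show a 6E10 band at roughly 55 kDa. If that reflects binding to tau, it would pass every check she performed. It would survive perfusion and IgG depletion, require the primary antibody, be missing from wild-type and increase with age. She could then attribute a relationship between tau and memory to Aβ.

I recommend repeating the blot with identically prepared, age-matched tau-only hippocampus, plus 5xFAD-only, wild-type and synthetic Aβ lanes. The secondary-only duplicate should include the new lysates. A total human tau blot should compare migration and abundance, since an empty control lane means little if it contains less tau than the cross.

A positive tau-only lane would disqualify the band as an Aβ predictor until identified, and differing tau levels rule out subtracting it. Tau cross-reaction remains a hypothesis based on an incidental observation. She can test it by comparing tau-depleted with mock-depleted lysate and seeing whether Aβ42 end-specific antibodies recover the band.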